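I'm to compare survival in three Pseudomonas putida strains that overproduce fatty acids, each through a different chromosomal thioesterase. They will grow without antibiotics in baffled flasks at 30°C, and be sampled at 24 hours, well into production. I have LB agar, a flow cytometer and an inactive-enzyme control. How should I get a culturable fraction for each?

Plasmid loss is the standard worry, but these genes are in the chromosome. What bothers me more is that I can only score a survivor once it has done something visible, and my subjects may be in poor shape. Whenever I stop watching, anything still on its way gets entered as a zero. Ceramic bone scaffolds catch people like this: they can look equally harmless to red cells after an hour, yet burst very different shares over a day.

My zeros would be living cells that haven't yet made colonies, so I could mark a strain down for merely recovering slowly. Fatty acid producers in E. coli can keep adding colonies for about five days, probably because injured cells restart unevenly. The delay varies with the thioesterase, and the slower strain can be much the more viable. For Pseudomonas that's only a suspicion, which daily counts should settle.

So I'll plate several dilutions, protect them from drying, and mark new colonies daily for at least five days. Only when every strain has gone two days without additions will I divide CFU/mL by total cells/mL.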